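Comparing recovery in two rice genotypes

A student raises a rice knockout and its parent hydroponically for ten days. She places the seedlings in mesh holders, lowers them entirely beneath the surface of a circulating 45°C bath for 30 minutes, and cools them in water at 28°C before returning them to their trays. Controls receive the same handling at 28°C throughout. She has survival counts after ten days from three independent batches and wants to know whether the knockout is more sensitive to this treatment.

She can compare the counts directly. Survival becomes harder to interpret when seedlings stand for days in hot, unsaturated air, where transpiration can outrun uptake and dry the shoots despite submerged roots. Such assays need a second, near-saturated humidity to help distinguish water retention from other defenses. Here the shoots were underwater for the whole exposure and could lose no water by evaporation. A second humidity treatment would therefore add nothing to the heating step.

The ordinary analysis applies. First, confirm that the bath held its temperature and that both genotypes survived the control immersion well. Next, calculate survival as 100 × survivors/seedlings treated for each genotype in each batch, using one criterion, such as new leaf growth. Subtract the parent's value from the knockout's within each batch, and report the mean difference with its confidence interval. Treat batches as the replicates, since seedlings heated together share their conditions.

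If nearly everything lived or died, adjust the exposure time and repeat. Otherwise, consistently lower survival in the knockout supports greater sensitivity to this brief heat shock.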